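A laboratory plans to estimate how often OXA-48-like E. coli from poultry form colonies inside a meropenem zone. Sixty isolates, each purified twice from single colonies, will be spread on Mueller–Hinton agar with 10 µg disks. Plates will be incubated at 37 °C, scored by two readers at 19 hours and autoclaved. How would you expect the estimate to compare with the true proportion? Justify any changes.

Mixed cultures are the usual worry with inner colonies, but double purification makes them unlikely.

More important is that an uncommon response is judged once, at a time chosen for ordinary growth. Any process still under way at that point is recorded as having failed. Thus neurons in thick, cool spinal slices seem resistant to a channel blocker after an exposure suited to thin, warm slices, probably partly because the drug is still seeping in.

Here the unfinished process is colony formation by cells surviving meropenem. In OXA-48-like producers, it can be undetectable at 20 hours and evident by 40. The estimate will therefore tend to be too low, by an amount that cannot be predicted.

The laboratory should photograph the plates at 19 hours, class clear zones as undetermined, and postpone autoclaving until after a 40-hour reading. A susceptible strain and a meropenem–avibactam disk should accompany them throughout, since clear zones there would argue against simple drug decay. It should count same-species colonies at either reading as positive, and state the incubation time with the estimate.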